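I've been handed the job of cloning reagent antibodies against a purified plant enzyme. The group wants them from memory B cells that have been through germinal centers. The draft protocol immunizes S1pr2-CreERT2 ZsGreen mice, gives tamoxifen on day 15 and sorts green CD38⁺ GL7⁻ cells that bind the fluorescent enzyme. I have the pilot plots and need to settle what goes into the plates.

Only S1pr2 labeling vouches for origin here, and it also catches activated cells that bypass germinal centers, even this late. They could be half my green memory cells, and bait might enrich them. Requiring switching would cost me genuine clones.

I need division history. I'll breed in Vav-tTA and tetO-H2B-mCherry, run doxycycline over days 12–18, and plate green memory cells as dim in mCherry as that mouse's germinal center cells, screening for binding afterward. Reports elsewhere conflict, so I'll first check that dim cells have more mutations than bright ones.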